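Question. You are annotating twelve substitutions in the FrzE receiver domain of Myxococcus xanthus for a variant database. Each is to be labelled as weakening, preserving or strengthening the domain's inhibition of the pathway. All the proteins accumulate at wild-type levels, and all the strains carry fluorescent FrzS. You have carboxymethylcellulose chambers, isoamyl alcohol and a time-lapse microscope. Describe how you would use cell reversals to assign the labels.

Model answer. Unstable protein often confounds a variant survey, but normal accumulation rules that out here.

The difficulty lies in ranking the strength of a brake by how often something switches. That works only while more signal means more switching. When a weak brake meets a strong stimulus, switching can shut down, so one low count may have two opposite explanations.

The natural choice of dose, about 0.15% isoamyl alcohol, gives plentiful wild-type reversals. Yet a variant that has lost inhibition would barely reverse there, and would enter the database as an unusually strong inhibitor.

The design must therefore allow for a phenotype that inverts. Mutants lacking receiver inhibition exceed wild type up to about 0.075% and essentially stop at higher doses, probably through over-signaling. I would run each variant, wild type and a kinase null from zero through 0.15%, with closely spaced doses near 0.075%, and locate any crossover in my own data. I would image every 15 seconds for at least 10 minutes per cell, counting only direction changes in which FrzS swaps poles.

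A curve that starts above wild type and then falls below it suggests weakened inhibition, and one that follows wild type suggests preserved inhibition. One that is low throughout is a candidate for stronger inhibition, though a damaged kinase could also produce it. Before labelling any variant that is quiet at high dose, I would delete the amplifier FrzZ from it. Recovery to the moderate rate of the frzZ single mutant supports lost inhibition, whereas a variant short of signal should show no rescue.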